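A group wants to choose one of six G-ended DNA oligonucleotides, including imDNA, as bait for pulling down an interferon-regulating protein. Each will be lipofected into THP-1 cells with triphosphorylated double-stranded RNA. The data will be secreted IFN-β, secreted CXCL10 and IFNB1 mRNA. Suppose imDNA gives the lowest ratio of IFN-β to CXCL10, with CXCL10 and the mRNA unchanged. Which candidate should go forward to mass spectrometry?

The usual choice is the lowest ratio, but dividing by CXCL10 corrects for toxicity only if toxicity lowers both proteins equally.

Roughly, secreted protein = living cells × mRNA per cell × translation per mRNA × fraction released and detected.

Cell number cancels in the ratio. Translation cancels only if both messages respond alike. With imDNA they do not: global translation shuts down and takes IFNB1 with it, while CXCL10 stays on polysomes, for unknown reasons. A toxic candidate can therefore win.

The hidden terms need their own measurements. Assess viability by MTT at 20 hours. Since IFNB1 mRNA is unchanged, also measure global translation at 6 hours with a 10-minute pulse of 1 µg/ml puromycin, dividing each lane's anti-puromycin signal by its total protein stain. Compare RNA plus each candidate with RNA plus a T-ended control, untreated cells and cycloheximide-treated cells.

Advance only a candidate that lowers IFN-β with viability and translation intact. If none does, postpone the pull-down.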